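It is easy to assume that the fastest Cas12a guide in clean buffer will be fastest in a real sample. But this DNA-detecting enzyme is delayed by partial matches in unrelated DNA, some guides more than others, probably because they dwell there longer. Performance depends on what else is competing.

**Exercise**

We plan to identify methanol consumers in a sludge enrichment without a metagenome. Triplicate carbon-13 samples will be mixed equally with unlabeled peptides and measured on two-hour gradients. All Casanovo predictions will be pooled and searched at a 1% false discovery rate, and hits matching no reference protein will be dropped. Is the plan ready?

**Solution**

The plan admits every candidate to a contest for a fixed number of places. Under those conditions, lookalikes take places that correct candidates would win alone.

Spectra are the occupied enzyme here, and wrong same-mass predictions are the partial matches. Unfiltered predictions can hold about ten errors per correct sequence. Because they were tailored to the spectra, some beat both the true peptide and the statistical decoys. Methanol consumers will be undercounted.

So the plan needs changing. Dropping unmatched hits cannot return their spectra to the correct peptides, so the filter must come first. Retain predictions above 0.99 and search them as intact peptides. Then run complete searches at other cutoffs, such as 0.95, and compare replicated labeled peptides with plausible reference matches. The stricter list can rescue more than it sacrifices.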